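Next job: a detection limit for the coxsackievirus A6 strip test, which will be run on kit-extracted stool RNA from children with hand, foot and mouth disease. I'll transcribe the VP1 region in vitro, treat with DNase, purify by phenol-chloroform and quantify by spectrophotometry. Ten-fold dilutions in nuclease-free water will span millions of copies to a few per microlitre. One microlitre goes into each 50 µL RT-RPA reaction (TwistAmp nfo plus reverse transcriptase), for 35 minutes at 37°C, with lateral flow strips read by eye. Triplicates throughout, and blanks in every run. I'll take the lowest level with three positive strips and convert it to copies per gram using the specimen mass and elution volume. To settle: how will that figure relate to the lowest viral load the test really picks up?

The figure will be a best case, and the lowest load reliably detected in stool will probably be higher, possibly tenfold or more.

The conversion assumes that every genome reaches the eluate and amplifies as well as a short, clean transcript. Extraction loses RNA, and stool can carry over bile salts, polysaccharides and background nucleic acid. Using 1 µL in 50 µL softens inhibition, and RPA is fairly tolerant, but neither restores lost RNA. For illustration, 10 copies per reaction from 0.1 g eluted in 50 µL converts to 5,000 copies per gram. With 30% recovery and threefold poorer detection, that becomes 50,000.

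Three positives out of three is also lenient, since a level detected 80% of the time passes about half the time.

I'll report the transcript result as copies per reaction. For a per-gram limit, I'll spike several negative stools with quantified positive specimen or armoured target RNA before extraction, then run about 20 replicates near the cutoff to find the level giving 95% detection.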